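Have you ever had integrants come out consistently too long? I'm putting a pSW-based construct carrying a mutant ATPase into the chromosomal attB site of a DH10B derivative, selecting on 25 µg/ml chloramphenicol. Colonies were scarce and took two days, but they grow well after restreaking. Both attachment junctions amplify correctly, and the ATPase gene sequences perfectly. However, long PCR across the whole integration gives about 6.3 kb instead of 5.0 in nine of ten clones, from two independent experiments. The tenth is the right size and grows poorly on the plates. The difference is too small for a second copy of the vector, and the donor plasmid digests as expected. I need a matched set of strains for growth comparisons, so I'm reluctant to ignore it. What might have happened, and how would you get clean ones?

My best bet is that IS10 has landed between the cat promoter and coding sequence, where its outward-facing promoter probably boosts resistance. For a single chromosomal copy of a pSW vector, 25 µg/ml chloramphenicol can be too much, which would explain the scarce, late colonies and why your only correctly sized clone struggles. IS10 is about 1.3 kb and occurs in DH10B, though so does the similarly sized IS2.

The other serious possibility is that the mutant ATPase is toxic and an insertion has disabled its promoter, leaving the coding sequence perfect. To distinguish them, streak the tenth clone, two long clones and the parent on 0, 5, 10 and 25 µg/ml chloramphenicol. If the tenth grows normally with little or no drug, selection is the problem. If it stays sick, suspect the ATPase. Also nanopore sequence two or three long PCR products, or amplify across each promoter, to locate the extra DNA. Look for IS10 about 50 bp before the cat start codon, flanked by a 9 bp duplication.

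If it lies upstream of cat, repeat the integration with about two hours of recovery and select on 6 to 10 µg/ml, using the lowest concentration that keeps a no-DNA control clean. Pick small colonies as well as large ones, and drop the antibiotic once they are purified. Screen plenty by PCR across the cat promoter, because even at the low dose most may carry IS10. A verified IS10-free host is also worth considering. If the selection window is too narrow, switch to a kanamycin cassette known to work in single copy.

If the ATPase promoter is hit instead, use a tightly controlled one, such as the rhamnose promoter, and keep it repressed with glucose during construction.

Freeze the tenth clone now, since it may be exactly what you want. I wouldn't use the long ones, because the insertion could also alter ATPase expression. Sequence the whole integration in two or three independent clones per variant, and run your growth comparisons without chloramphenicol so that you aren't measuring differences in resistance.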